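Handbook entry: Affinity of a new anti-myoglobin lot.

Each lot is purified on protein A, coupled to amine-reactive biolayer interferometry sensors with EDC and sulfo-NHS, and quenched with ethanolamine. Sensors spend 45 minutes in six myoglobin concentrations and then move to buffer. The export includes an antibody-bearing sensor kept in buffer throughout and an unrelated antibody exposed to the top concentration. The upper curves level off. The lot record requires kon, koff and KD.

The antibody is attached to these sensors by amide bonds, so ordinary reference subtraction is appropriate. Long associations can mislead when protein A or an Fc receptor holds the antibody, because some antibodies let go faster after binding antigen and a buffer reference misses the extra loss. Here protein A served only for purification. Analyse the run as usual.

1. Confirm that loading levels are similar and that baselines settled after quenching. The reference represents the other sensors best when their surfaces are alike.
2. Look at the unrelated antibody's trace. It should show little response, since nonspecific myoglobin binding would otherwise be counted as specific signal.
3. Align every trace to the end of its baseline. This gives all responses a common zero.
4. Subtract the antibody-bearing sensor kept in buffer. It shares the surface chemistry and timing of the samples, so it accounts for their background drift.
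5. Fit association and dissociation globally to a 1:1 model, because sharing rates across concentrations constrains them better. Association follows R(t) = Req[1 − exp(−(kon·C + koff)t)], where C is the myoglobin concentration and Req is its equilibrium response. Dissociation follows R(t) = R0·exp(−koff·t), where R0 is the response on transfer to buffer.
6. Inspect the residuals and confirm that dissociation produced a measurable decline. Systematic deviations suggest a poor model, and too little decay leaves koff uncertain.
7. Calculate KD = koff/kon. If enough concentrations on both sides of KD have levelled off, also fit Req = Rmax·C/(KD + C), where Rmax is the saturating response. These plateaus can be read as equilibrium, so the two estimates should agree.
8. Enter the constants with the temperature, buffer and loading level, so that the next lot can be compared under the same conditions.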